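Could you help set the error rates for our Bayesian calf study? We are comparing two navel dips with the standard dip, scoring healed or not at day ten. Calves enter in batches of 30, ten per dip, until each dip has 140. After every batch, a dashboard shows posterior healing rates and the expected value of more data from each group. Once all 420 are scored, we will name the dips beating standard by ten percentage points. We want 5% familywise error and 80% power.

You can calibrate this as an ordinary single-stage study. Interim calculations become a concern when they are used to drop arms by expected loss. False positives can then rise even at a fixed total, probably because a dropped arm keeps a lucky estimate and remains selectable. Such designs need their first stage enlarged before a stopping threshold is tuned. Your dips each receive 140 calves whatever the dashboard shows, so no early estimate gets frozen.

Here is the plan.

1. Choose a plausible healing rate for the standard dip from farm records. For the null scenario, give all dips that rate. For the alternative, specify the improvement you hope to detect, which should exceed the margin, and state which selection counts as success.
2. Simulate a study by drawing three binomial counts, each from 140 calves.
3. Give each dip a Beta(1 + healed, 1 + unhealed) posterior. Draw repeatedly from the three posteriors, noting whether neither new dip, only the first, only the second or both exceed standard by 0.10. Select the most frequent of these four answers.
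4. Repeat for 5,000 studies per scenario. Familywise error is the fraction of null studies naming any new dip, and power is the fraction of alternative studies making the successful selection. An error estimate near 5% will have a standard error of about 0.3 percentage points.
5. If either target is missed, revise the number of calves or the margin, keeping the margin clinically meaningful. Try other plausible standard healing rates as well, and confirm the final design on fresh simulations.
6. Run the study and apply that same decision rule once to the complete data.

You need no spare error allowance for dropping, and there is no stopping threshold to tune. The first batch can stay at 30, since its size has no effect on the final analysis.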